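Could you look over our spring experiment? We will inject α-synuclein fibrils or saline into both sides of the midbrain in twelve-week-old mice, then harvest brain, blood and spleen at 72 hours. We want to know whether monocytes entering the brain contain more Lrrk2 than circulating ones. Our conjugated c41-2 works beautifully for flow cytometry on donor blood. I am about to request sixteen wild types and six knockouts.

Cultured mouse macrophages have roughly a fifth of the human LRRK2 level, so your wild types may be indistinguishable from knockouts, even with another clone. Make JAX 012466 your measurement group. These BAC transgenics express unmutated mouse Lrrk2 from its own promoter, reaching human-like macrophage levels. Keep knockouts in every run and add a few nontransgenic littermates. Evidence is limited, so confirm separation in spleen before surgery. Then compare brain with blood using transgenic minus knockout medians for each population. Report this as overexpression, and immunoblot sorted cells for native levels.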